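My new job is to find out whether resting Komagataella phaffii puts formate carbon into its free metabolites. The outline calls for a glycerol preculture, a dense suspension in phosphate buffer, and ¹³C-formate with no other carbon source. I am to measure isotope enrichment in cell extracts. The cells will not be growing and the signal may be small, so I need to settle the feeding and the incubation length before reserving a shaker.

The harvest time matters most. My instinct is to give a small signal three days to build, but dense, glycerol-pregrown K. phaffii in phosphate gains label from formate and then loses it, top-ups notwithstanding. Consumption also slows after the first day. A 72-hour extract would make me underestimate assimilation. I don't need to know the exact peak to see that 24 hours is the better choice.

For feeding, I'll begin with 30 mM sodium ¹³C-formate, assay what is left at 7, 17 and 22 hours, and bring it back to 30 mM each time. That is a usable routine, if not one shown to beat others. Parallel flasks get ordinary formate so I can account for natural abundance.

Which compounds should I trust? Serine, glycine and aspartate. Methionine hangs on to its label, so it could reassure me about a sample that has already faded.

What if I'm asked for longer labelling? Then the cause starts to matter. Perhaps formate supplies so little energy that starving cells dilute their pools with old biomass carbon. Perhaps using up the sodium salt raises the pH and slows uptake. Neither idea has been tested. I would titrate some cultures to pH 6 with acid, let others drift, feed all of them throughout, and record pH and label at 24 and 72 hours. Retention only in the titrated cultures would justify titration. Loss in both would keep me at one day.

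And if the yeast or formate conditions change? The known case is OD600 25 in 0.1 M phosphate, with feeds ending roughly 20 hours before the late harvest. Elsewhere I'd pilot in duplicate with unlabelled controls, sampling at 24 hours and the intended endpoint, each 2 hours after a feed. Background-level label in both would settle nothing, and I'd sample earlier. A drop in my three markers beyond scatter and measurement error would show loss without explaining it, and send me back to 24 hours. Clear, steady or rising label would let me keep the endpoint with exactly those feeds, the final one included.

For the present job, I'm booking a 24-hour harvest.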